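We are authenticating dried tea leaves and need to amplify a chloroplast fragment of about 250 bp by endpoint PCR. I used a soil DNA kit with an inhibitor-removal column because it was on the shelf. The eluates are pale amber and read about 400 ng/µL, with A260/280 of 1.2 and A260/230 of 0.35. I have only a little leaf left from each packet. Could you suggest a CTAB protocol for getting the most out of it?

Save your leaf and test the existing eluates first. Phenolics distort absorbance without necessarily inhibiting polymerase after dilution, and CTAB can improve the ratios yet fail to amplify. Dilute by the reading divided by 20, here 20-fold, and use 2 µL per 25 µL reaction. Your reading is probably inflated, but a short, multicopy target needs little DNA. Keep extracts that give the expected band beside a blank no-template control. For failures, vary the template both ways and spike with amplifiable DNA. This advice rests on limited coffee-root evidence, so let your gel decide.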